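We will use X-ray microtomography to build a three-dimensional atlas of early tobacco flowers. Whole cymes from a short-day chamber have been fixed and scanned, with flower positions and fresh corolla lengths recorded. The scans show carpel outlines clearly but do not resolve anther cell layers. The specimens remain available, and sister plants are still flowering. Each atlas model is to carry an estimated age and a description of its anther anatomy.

Anther annotations will be calibrated by histology. Assigning them from scanned carpel shape and a staging table would make some anthers seem about one stage too young, because carpels remain unfused for roughly two days after the inner tapetum appears.

1. We will section the scanned buds and score fusion, inner tapetum and outer tapetum separately in each. This pairing matters most, since it shows which states really coexist. Tips that look joined in a scan will count as fused only if their epidermises are no longer distinct.
2. We will record pistil length, using sections below 3 mm.
3. On sister plants, we will measure corollas daily and choose a reference length R within exponential growth. A flower reaches R at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 bracket R at times t1 and t2. We will check that successive flowers have similar exponential growth rates, and otherwise rely on pistil length alone.
4. The interval between successive flowers reaching R is a plastochron. We will average these by position, because they can double along a cyme.
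5. Numbering flowers from the oldest, we will give each scanned cyme the index n + ln(Ln/R)/ln(Ln/Lnext). Flower n is the youngest exceeding R, Ln is its corolla length, and Lnext is that of the next flower.
6. We will align cymes by converting index differences to days with the appropriate plastochrons, then subtract successive plastochrons to age the younger buds.
7. We will plot every marker against age and pistil length, retaining buds with conflicting stage assignments. Any scanned feature found on both sides of an anther event will be rejected as its predictor.

Ages will be presented as uncertain by about a day. Existing evidence on the timing is narrow, so another cultivar or light regime will require a new calibration.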